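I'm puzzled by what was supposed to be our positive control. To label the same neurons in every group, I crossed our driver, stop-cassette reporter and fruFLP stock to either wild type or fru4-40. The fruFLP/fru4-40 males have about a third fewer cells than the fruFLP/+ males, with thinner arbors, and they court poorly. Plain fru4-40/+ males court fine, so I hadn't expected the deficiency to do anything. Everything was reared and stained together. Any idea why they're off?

Your fruFLP/fru4-40 males are fru mutants. The FLP insertion is hypomorphic, meaning it reduces fru function, and fru4-40 supplies no FruM, so together they leave too little. Both fru4-40/+ and fruFLP/+ males keep one working copy, which is enough. Losing FruM is known to change cell number and arbor shape as well as courtship, so this fits everything you saw.

Use fruFLP/+ males as the positive control, and keep the deficiency males as a useful partial loss-of-function group. Both carry one copy of FLP, so the labeling is matched. Check your other groups for the same issue, since whatever sits opposite fruFLP determines whether the fly makes enough FruM.

To confirm, stain five or so brains of each genotype together with anti-FruM, expecting reduced, though not necessarily absent, nuclear signal over the deficiency. If you need to exclude a background effect, put fruFLP over an independent allele such as fruF, which should reproduce the defect. If the design requires normal males carrying fru4-40, you'll need labeling that leaves the other fru copy intact, such as a split-GAL4 or, for brain neurons, Otd-nls:FLPo with your existing reporter. That FLP isn't fru-specific, so identify your cells by their projections and FruM staining.

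For now, report the result as fewer labeled cells, because they could have died or just stopped expressing the driver. Compare single-cell arbors before claiming a branching defect, too, as fewer neurons alone will make a projection look thinner.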